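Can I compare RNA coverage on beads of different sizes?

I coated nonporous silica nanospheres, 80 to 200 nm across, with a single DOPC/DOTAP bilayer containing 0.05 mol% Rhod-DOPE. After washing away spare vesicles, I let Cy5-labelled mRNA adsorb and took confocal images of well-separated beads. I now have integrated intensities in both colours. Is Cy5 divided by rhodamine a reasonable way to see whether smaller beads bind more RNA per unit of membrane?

Yes, that ratio measures relative coverage in your system.

Rhod-DOPE becomes a poor measure of area when it is present while an ionizable lipid and RNA assemble into nanoparticles in acid. Its negative charge probably carries it into the core with the cationic lipid, so its signal grows with volume and the RNA/dye ratio is almost constant across sizes. People making those particles should use a labelled PEG-lipid to measure area.

You also have a cationic lipid and mRNA, but your cores are nonporous silica and existed before any lipid was added. The dye cannot enter them. It is confined to one bilayer, and its amount is proportional to the coated area.

Subtract background from each spot, using uncoated beads as a blank, and correct for bleed-through with single-colour samples. Exclude clumps. Check for energy transfer by bleaching Cy5 and seeing whether rhodamine brightens, and use the value after bleaching if it does. Then plot Cy5/rhodamine against the square root of rhodamine, which is your relative radius. Higher ratios at the small end indicate denser coverage on smaller beads.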